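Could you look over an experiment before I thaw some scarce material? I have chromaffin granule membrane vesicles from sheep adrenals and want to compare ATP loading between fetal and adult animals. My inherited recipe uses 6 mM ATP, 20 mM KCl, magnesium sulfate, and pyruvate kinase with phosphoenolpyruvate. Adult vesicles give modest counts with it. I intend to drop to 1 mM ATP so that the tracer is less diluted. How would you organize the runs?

Your counts arise when the V-ATPase builds a positive interior potential that drives labeled ATP inward, on top of a pump-independent background. Chloride first promotes and then suppresses this transport, and the turning point falls as ATP falls. Your 20 mM KCl may suit 6 mM ATP yet be inhibitory at 1 mM, so the two must be adjusted together. My numbers are bovine estimates, so try this on spare adult material first.

1. Settle your ATP levels, say 1, 3 and 6 mM, and switch to creatine phosphate with creatine kinase. You do need regeneration, but even 20 µM phosphoenolpyruvate takes away about half the uptake.

2. Replace magnesium sulfate with the acetate, at 5 mM for your 1 mM ATP reactions. Either sulfate or phosphate inhibits by half at around 3 mM. Check your stocks for hidden chloride and bromide, and make up salt differences with potassium gluconate.

3. Spend most of your effort on running 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride at all three ATP levels. Give each tube a bafilomycin partner and subtract it, since background can approach half the counts.

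4. Plot the best chloride against ATP and fit a + b × [ATP], staying inside that span. I would expect about 5 mM at 1 mM ATP. Confirm the peak in fetal vesicles before comparing ages, and treat any later Km as specific to the chloride used.

5. Read oxonol V at the peak and at 100 mM chloride. Roughly two thirds of the response should persist although transport has stopped, so a shortage of potential is not the explanation. Do not waste vesicles trying to rescue those conditions with nigericin or ammonium.

6. Finally, omit chloride altogether and use potassium acetate plus nigericin. You should still see appreciable loading, since the transporter can work without chloride.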